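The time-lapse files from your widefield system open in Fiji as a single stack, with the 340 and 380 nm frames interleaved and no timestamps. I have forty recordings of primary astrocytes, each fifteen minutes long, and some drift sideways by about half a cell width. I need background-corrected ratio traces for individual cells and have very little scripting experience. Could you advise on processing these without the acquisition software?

You can do this through Fiji's menus. Use Image > Hyperstacks > Stack to Hyperstack with two channels, one slice and half the total image count as frames. Confirm the order from a response, since 340 rises and 380 falls with calcium.

For timing, try Bio-Formats Importer with OME-XML metadata displayed. Otherwise, use your recorded interval, or approximate it as 900 seconds divided by the number of pairs, provided acquisition never paused.

Correct movement with the Correct 3D Drift plugin, which also handles 2D movies. Register on 380, and it will apply the same shifts to both channels. Crop the blank edges, then draw regions inside each cell on an average projection, plus one cell-free background region. Save these in the ROI Manager and play the movie to check that they stay within their cells.

Split the channels, select Mean gray value under Set Measurements, and run Multi Measure on each. In a spreadsheet, calculate (cell 340 minus background 340) divided by (cell 380 minus background 380) at every time point.

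Do the first file with Plugins > Macros > Record running, then paste the conversion and registration commands into Process > Batch > Macro, saving to a new folder. Test it on two files before running all forty. If large responses confuse registration, use small central regions that remain inside the cells, or reposition them in segments.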